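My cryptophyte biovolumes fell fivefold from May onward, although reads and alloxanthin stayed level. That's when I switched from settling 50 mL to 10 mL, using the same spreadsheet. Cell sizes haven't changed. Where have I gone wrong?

Your spreadsheet is almost certainly still dividing by 50 mL. Settling 10 mL puts a fifth as many cells on the chamber floor, so the old volume gives exactly your fivefold drop.

1. Recalculate one May sample by hand. Cells per mL equals cells counted multiplied by chamber floor area, divided by both the area counted and the mL settled. Multiply by mean cell volume in µm³ and divide by a million for mm³/L.

2. If that comes out five times the spreadsheet value, find the old volume. It may be buried in a conversion factor or a locked reference to the first sample's row. Other taxa calculated the same way will be low too.

3. Save a copy, give settled volume its own column and recalculate everything settled at 10 mL. Correct any totals, carbon estimates or reports built on those values.

If the hand calculation agrees with the sheet, check that the floor area and counted area match your current chamber and objective. Then settle one well-mixed sample at both volumes, allowing about 48 hours for 50 mL and overnight for 10 mL, to expose any handling loss.

You shouldn't need to recount unless the raw tallies became small. Counting 100 cells gives roughly ±20% at 95% confidence, so add transects or return to 50 mL for sparse samples.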